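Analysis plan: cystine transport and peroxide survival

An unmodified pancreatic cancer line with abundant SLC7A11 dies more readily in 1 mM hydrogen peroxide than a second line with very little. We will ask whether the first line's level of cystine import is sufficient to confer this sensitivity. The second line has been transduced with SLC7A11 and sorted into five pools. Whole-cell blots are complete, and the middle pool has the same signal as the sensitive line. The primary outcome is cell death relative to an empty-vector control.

The pool for the primary comparison will be chosen by measured uptake before any survival data are examined. At equal blot signal, transduced cells tend to import less cystine than natural expressers, probably because the extra SLC7A11 must compete with other transporters for SLC3A2 to reach the membrane. This could reverse our answer. Uptake around five times baseline can protect against peroxide, while uptake approaching ten times can increase death, so the middle pool might make a harmful level of import appear protective.

1. All pools, parental cells, the vector control and the sensitive line will be assayed together, using 5 µM cystine and 0.04 µCi of [14C]cystine per well in 12-well plates. A time course will establish linearity, and erastin will establish specificity.

2. Only untreated cultures will be used for calibration, as peroxide exposure increases transport and loss of intracellular glutamate reduces it.

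3. Fold uptake will be calculated as (sample counts minus background) per cell, divided by (parental counts minus background) per cell.

4. The pool that matches the sensitive line's fold uptake will be the test pool. We expect its band to be stronger than that line's, and this will not be grounds for exclusion. If every pool falls short, we will derive higher expressers before proceeding.

5. Peroxide-induced death will be compared among the test pool, vector control and sensitive line across independent experiments. The remaining pools will be reported by fold uptake. Glucose withdrawal will not serve to confirm the match, because both moderate and high importers become sensitive to it.

6. Uptake per microgram of lysate protein will be plotted against normalised band intensity to describe any deficit. No preset adjustment will be applied, since the effect rests on a handful of lines with C-terminal tags, and tag or cell background may contribute. Surface labelling and SLC3A2 co-expression will follow only if an explanation is needed.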